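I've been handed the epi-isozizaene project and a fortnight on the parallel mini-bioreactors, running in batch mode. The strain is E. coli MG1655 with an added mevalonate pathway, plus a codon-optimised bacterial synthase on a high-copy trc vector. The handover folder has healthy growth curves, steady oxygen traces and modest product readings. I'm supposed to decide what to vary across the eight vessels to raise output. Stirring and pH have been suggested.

My first variable should be the synthase promoter. Despite the optimised codons, trc may make too little enzyme, leaving farnesyl diphosphate to accumulate and inhibit mevalonate kinase. Stirring harder won't cure that. Before using the reactors, I'll put the synthase under T7 on a ColE1 plasmid, switch to MG1655(DE3) for the polymerase, and keep the upstream genes moderate with lacUV5 on p15A. Four vessels will get that strain, and four will get its trc twin in the same host. Tripling is plausible, but gains depend on the enzyme, so I need that control.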